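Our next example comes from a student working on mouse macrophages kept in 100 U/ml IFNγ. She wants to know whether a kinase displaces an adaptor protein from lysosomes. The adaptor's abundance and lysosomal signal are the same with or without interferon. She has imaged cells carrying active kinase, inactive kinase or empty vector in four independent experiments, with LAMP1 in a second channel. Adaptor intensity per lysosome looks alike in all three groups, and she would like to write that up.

When should a generous cytokine dose make you doubt a negative result? You should worry when the cytokine drives production of the recruited protein or the partners that bring it to the membrane. A large supply may then outrun the regulator, and you would need to lower the dose almost to threshold to see inhibition.

But look at her adaptor. Interferon changes neither how much there is nor how much reaches lysosomes. Lowering the dose would remove no surplus, so she can keep her culture conditions and analyse the images in the ordinary way.

First, she confirms that exposure was constant within each experiment and that the signal did not saturate the detector. She also checks that both kinase constructs were expressed and that total adaptor levels are comparable between groups.

Second, she outlines lysosomes using LAMP1 alone, so that those with little adaptor are included. Between 20 and 40 per group in each experiment, spread over several cells, is a reasonable start.

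Third, she subtracts local background and plots the distribution of adaptor intensities. She was right to measure brightness, since a simple positive or negative call could overlook partial loss.

Fourth, within each experiment, she divides the mean for active kinase by the mean for inactive kinase and subtracts that ratio from one. This gives the fractional reduction. She does the same against empty vector.

Fifth, she calculates a confidence interval across the four experiments, because those are her independent replicates.

If the interval is narrow and includes zero, she reports that the kinase does not detectably reduce adaptor recruitment in these macrophages, and states the largest reduction compatible with her data. If it is wide, she needs more repeats under the same conditions. In neither case does she need an interferon dilution series.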